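"This strain can hardly make pigment" is the hasty reading when Malassezia yeast stays pale on Tween 80 agar containing tryptophan. A different base can reveal a capable producer. The precursor was there all along, but something else, possibly sulfur, was lacking.

"Losing this protein stunts worms" can be equally premature. Auxin is added to plates to destroy a tagged protein, but high doses from ethanol stocks also give poorer growth of the bacteria that worms eat. Why is unknown.

The shared error is to blame the subject of the experiment for what its nourishment may have done.

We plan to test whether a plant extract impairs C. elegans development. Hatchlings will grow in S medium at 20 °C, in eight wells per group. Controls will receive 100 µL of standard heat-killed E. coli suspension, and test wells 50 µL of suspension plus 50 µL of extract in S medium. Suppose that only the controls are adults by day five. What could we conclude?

Dosing also changes the supply of a processed food, and any resulting deficiency will be charged to the treatment.

| Case | Blamed | Overlooked |
|---|---|---|
| Yeast | Strain | Incomplete agar |
| Auxin | Protein loss | Thinner lawn |
| Extract | Toxicity | Halved, heated food |

A harmless extract could therefore appear to block development, and we could not call it toxic.

Although the evidence is slight, twofold dilution of heat-killed E. coli can by itself arrest larvae as dauers, probably because heat destroys essential nutrients. Live bacteria leave room for about 30- to 40-fold dilution. Use double-strength suspension in the test wells, so that all larvae receive the same proven final ration. If a lower ration is wanted, apply it to both groups only in adulthood, unless a week's extract-free pilot with that batch shows that nearly all larvae mature on it.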